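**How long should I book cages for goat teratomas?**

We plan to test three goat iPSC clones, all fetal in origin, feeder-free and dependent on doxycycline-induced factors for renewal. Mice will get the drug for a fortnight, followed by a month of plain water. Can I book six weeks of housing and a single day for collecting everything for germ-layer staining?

**Best answer**

Your booking assumes that growth continues after its driver is removed. If a tissue never outgrows that need, it peaks around withdrawal, and a late collection catches only what remains.

Pig grafts from such cells can halve in diameter in a week without doxycycline, probably because they still require the factors. I would suspect the same in goat, in which case capable clones could all score negative.

Book at least eight weeks, with staggered collections and six or more mice per group. Keep 2 mg/mL doxycycline in the water until each tumor approaches 10 mm, within humane limits. Limited pig evidence suggests about seven weeks. Then measure daily off the drug to see whether goat grafts shrink. Reserve each harvest for a week after that mouse's switch, with cover to collect earlier if the diameter halves or falls to 5 mm.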